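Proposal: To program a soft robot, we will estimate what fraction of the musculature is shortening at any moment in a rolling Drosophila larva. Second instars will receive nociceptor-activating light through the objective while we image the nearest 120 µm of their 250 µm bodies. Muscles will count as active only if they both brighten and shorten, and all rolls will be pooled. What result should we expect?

Review: Motion can masquerade as a calcium signal, but requiring shortening as well as brightening answers that objection.

My concern is that pooling treats each partial view as a random draw, although stimulus and observation come from one direction. If a response lines up with its trigger, the average describes the side facing the trigger, however many trials go into it.

Here each section shows either contraction into the C-bend or relaxation out of it. Any preference between them would be written into the robot as a property of the whole body.

Expect an overestimate. Larvae roll toward their nociceptive input, and this arrangement gives contracting views about 80% of the time, probably through stronger excitation of the closer sensory neurons. The authors should classify every roll by phase, report those counts, and estimate the fraction separately for each view before combining the two halves with equal weight. They should allow six rolls per relaxing view, or activate the downstream Goro command neurons, which can supply both.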